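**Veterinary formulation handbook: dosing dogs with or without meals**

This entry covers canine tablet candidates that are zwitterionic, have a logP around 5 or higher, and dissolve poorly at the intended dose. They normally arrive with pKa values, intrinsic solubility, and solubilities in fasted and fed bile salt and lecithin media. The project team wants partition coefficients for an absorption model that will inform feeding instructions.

1. **Prepare each medium with and without extra lipids.** Start with oleic acid and cholesterol at 0.53 and 0.027 mg/mL for fasted medium, and 6.5 and 0.72 mg/mL for fed. Oleic acid can roughly halve fasted solubility, so omitting it can inflate fasted exposure and conceal part of the meal's effect.

2. **Measure fasted solubility at pH 6.5 and fed at 5, 6.5 and 7.** Include your canine model's pH values too, because the fed shift can reverse with pH.

3. **Fit the plain pair and supplemented pair separately.** Use S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6), where B is molar bile salt, S0 and Si are neutral and ionized aqueous solubilities, and Kn and Ki are their coefficients. The equation ignores composition, so pooling hides the difference.

4. **Simulate both feeding states with both sets.** Favour the supplemented set provisionally, and report both until exposure data exist.

5. **Verify against fasted dog exposure.** Fed exposure may be insensitive to the coefficients, and this approach rests on one compound in human-type media.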